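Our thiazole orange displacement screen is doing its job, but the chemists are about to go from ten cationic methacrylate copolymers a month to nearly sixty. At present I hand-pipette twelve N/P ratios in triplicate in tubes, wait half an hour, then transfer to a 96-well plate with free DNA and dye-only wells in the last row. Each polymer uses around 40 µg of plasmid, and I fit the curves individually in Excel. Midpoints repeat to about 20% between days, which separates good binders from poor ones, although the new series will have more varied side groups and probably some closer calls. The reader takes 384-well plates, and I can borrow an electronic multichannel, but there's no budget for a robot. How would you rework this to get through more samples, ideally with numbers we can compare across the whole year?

I'd mix and read directly in black, non-binding 384-well plates, and report every midpoint relative to a reference polymer on the same plate. Twelve ratios in triplicate fits eight polymers plus the reference, with 60 wells left for controls, so sixty polymers takes eight plates a month.

Keep your buffer and dye:DNA ratio. Dispense 20 µL of premixed dye and plasmid (4 µg/mL DNA), then add 20 µL of polymer from a 96-well dilution plate using the multichannel. That needs about 4 µg of plasmid per polymer, including dead volume. Steps of 1.4-fold cover N/P 0.25 to 10. Mix by pipetting, seal, spin briefly and read after 30 minutes in the dark. Spread free DNA and dye-only wells across the plate, and include each polymer at its top concentration with dye alone, since new side groups may fluoresce, light up the dye or quench it. If that shifts the background appreciably relative to the free DNA signal, subtract a matched DNA-free blank at each concentration of that polymer.

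For comparability, aliquot and freeze a year's supply of one plasmid batch (about 5 mg), dye stock and a stable reference polymer. Chart the reference's raw midpoint to catch drift, and repeat plates where it falls outside the usual range. Agree with the chemists now on how to calculate N, including counterions and water content.

Replace the Excel fits with one R or Python script that normalises to the plate controls and fits a four-parameter logistic. Save the midpoint, confidence interval, slope and plateau with the raw data, and flag curves that never level off. For close calls, rerun the candidates side by side with finer steps and fresh dilutions on three days, because extra wells won't remove day-to-day error.

Before switching, run five or six known polymers in both formats, since mixing and DNA concentration can shift midpoints. If the small wells prove noisy, try 60 to 80 µL, or fall back on mixing directly in half-area 96-well plates.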